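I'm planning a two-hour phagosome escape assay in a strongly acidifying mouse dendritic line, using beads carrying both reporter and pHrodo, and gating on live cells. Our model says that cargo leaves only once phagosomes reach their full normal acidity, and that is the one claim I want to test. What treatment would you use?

Drug toxicity would be most people's concern, but your gate excludes dead cells.

The subtler issue is that inhibitors can leave some activity, which misleads whenever a conclusion depends on there being none. Bafilomycin A1 can leave mild acidity, probably enough for escape that ammonium chloride prevents. Reports vary, so anyone claiming pH independence should check their own phagosomes' pH and neutralise them a second way.

Your model, though, demands full acidity, so even partial neutralisation tests it. Compare vehicle with 0.5 µM bafilomycin throughout the chase, reading both signals as planned. If pHrodo fluorescence falls and escape continues, conclude that full acidification is not required.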